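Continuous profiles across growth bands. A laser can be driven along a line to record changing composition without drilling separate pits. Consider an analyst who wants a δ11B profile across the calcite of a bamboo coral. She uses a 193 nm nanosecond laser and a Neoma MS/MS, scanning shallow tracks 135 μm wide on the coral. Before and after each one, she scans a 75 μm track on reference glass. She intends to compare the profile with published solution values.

The coral track is wider than the glass track, with about three times the beam area. On this instrument, such a mismatch raises carbonate δ11B in transects as well as in spots, so keeping the ablation shallow offers no protection. The direction is opposite to that expected from plasma loading and older spectrometers. Coarser aerosol may be responsible, but this is untested.

The remedy is to scan both materials with diameters within 10 μm of each other, at identical fluence and repetition rate. The analyst should choose a width giving about 40 mV of 11B on 10^11 Ω amplifiers in the band poorest in boron. She should keep that width on fast-ablating materials, since equal size matters more than equal mass, and confirm accuracy by scanning secondary carbonates.

Few materials have been examined, and the slope changes with ablation mode, so a correction derived from spots cannot be transferred. To see the local effect, she can fix the glass width, scan a homogeneous carbonate in triplicate at narrower, equal and greater widths, and plot δ11B(d) − δ11B(matched diameter) against (d/d_standard)².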